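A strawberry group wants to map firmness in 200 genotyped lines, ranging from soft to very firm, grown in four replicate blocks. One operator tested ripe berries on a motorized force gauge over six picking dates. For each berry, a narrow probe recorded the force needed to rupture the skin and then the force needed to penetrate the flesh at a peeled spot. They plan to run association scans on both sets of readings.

Start from what produces each number. When an instrument gently compresses an intact berry, its single reading may combine skin, flesh, size and turgor. Opposing genetic effects on the tissues could then cancel, and separate hand scores can capture more signal. Here the probe breaks the skin and enters peeled flesh in separate measurements. Each tissue already has its own reading, so that concern gives no reason to add hand scoring. Proceed with the instrument data.

Each force reflects the line, the conditions on picking day and residual variation, which gives force = genotype + picking date + error. Fit skin and flesh separately, with genotype fixed and date random. A single operator needs no assessor term. Test block with a likelihood ratio test, since date may absorb it.

Averaging four replicates divides the residual variance by four, so H² = Vg/(Vg + Ve/4). Estimate the genotypic variance Vg and residual variance Ve from plot values with genotype random. Then run both association scans as planned on the adjusted line means, weighted by replication.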